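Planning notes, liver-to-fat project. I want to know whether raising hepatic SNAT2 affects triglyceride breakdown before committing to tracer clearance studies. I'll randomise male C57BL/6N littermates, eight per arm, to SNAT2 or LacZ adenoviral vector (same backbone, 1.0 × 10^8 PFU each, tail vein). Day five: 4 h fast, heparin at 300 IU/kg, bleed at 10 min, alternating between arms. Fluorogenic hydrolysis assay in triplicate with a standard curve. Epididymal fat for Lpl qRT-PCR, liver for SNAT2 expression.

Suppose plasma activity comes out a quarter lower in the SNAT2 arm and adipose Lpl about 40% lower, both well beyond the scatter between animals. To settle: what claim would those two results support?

They would support the claim that raising hepatic SNAT2 lowers post-heparin plasma triglyceride-hydrolysis activity and adipose Lpl expression, given that the liver samples confirm overexpression.

Could the adenovirus itself be responsible? It can inflame the liver, and cytokines can suppress adipose Lpl. But both arms receive the same backbone, dose and route and are sampled on the same day, so that effect is already in the LacZ baseline. To create this gap, one preparation would have to be much more inflammatory than the other, which is unlikely at a modest 1.0 × 10^8 PFU. The difference can reasonably be assigned to SNAT2. Randomised littermates, matched fasting and alternating bleeds cover background and timing.

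The two readouts also fit together. Heparin releases endothelial LPL into plasma, so less adipose production would lower the activity recovered, although the assay also counts hepatic lipase and LPL from other tissues.

This points to a liver-to-fat effect that reduces the capacity to break down circulating triglyceride. If I see it, I'll go ahead with the tracer studies to measure whether clearance slows.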